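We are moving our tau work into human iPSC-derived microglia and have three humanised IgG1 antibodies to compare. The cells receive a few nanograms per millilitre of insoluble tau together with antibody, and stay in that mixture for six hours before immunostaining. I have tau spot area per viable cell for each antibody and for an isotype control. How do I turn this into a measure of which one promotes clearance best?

Calculate 1 − S(antibody)/S(isotype), where S is your background-corrected spot area per viable cell, and provisionally favour the greatest lowering. Staining shows uptake minus degradation. In mouse microglia, Fcγ receptor engagement can roughly halve it, while poorly cleared effectorless complexes can double it, so ranking by brightness can put the worst antibody first.

That direction is not established for your cells. Test each antibody against an Fc-silent version, and add bafilomycin A1 with and without antibody. If tau rebounds in both tests, reading dimmer cells as better clearance is reasonable.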